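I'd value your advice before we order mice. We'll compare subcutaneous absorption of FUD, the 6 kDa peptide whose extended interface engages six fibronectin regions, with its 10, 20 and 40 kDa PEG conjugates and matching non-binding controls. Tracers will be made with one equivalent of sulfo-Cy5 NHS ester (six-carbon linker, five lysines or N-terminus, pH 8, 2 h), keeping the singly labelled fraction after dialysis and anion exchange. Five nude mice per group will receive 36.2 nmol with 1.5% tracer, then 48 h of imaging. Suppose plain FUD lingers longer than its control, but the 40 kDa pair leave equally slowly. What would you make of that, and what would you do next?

I'd read that as fibronectin binding holding plain FUD at the injection site, while size sets the pace once you attach 40 kDa of PEG. I'd go ahead and order the mice.

A 6 kDa peptide can enter blood capillaries fairly quickly, so sticking to matrix produces an obvious delay. The big conjugate moves slowly through the interstitium and leaves largely by lymph, so binding may add little to an already long stay.

I did wonder whether a bulky, charged dye on a random amine might weaken binding enough to make the tracer misleading. But there's only one dye per molecule, on a flexible linker, and the contacts are spread across six regions, so disturbing one should leave most of the grip intact. More tellingly, labelled FUD outlasts its labelled control in your scenario, which is what a tracer that still binds would do. The 40 kDa pair carries the same label, so the dye is a poor explanation for the gap disappearing.

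Next I'd fit injection-site half-lives for each mouse and plot the FUD-to-control ratio against PEG size. I'd expect it to fall towards one through 10 and 20 kDa. A fibronectin competition assay across the series would tell you whether the largest PEG also reduces affinity or simply masks its effect on absorption. Then I'd measure plasma exposure and target tissue uptake to choose which size to develop.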